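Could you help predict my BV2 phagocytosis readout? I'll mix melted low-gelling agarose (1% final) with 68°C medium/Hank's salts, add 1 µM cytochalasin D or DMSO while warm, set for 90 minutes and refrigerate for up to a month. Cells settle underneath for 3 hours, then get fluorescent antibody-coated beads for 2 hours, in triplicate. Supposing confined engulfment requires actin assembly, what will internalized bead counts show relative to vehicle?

Let's follow the cytochalasin D first. It enters a mixture at 68°C at most, cools over minutes, then sits in a refrigerated gel near neutral pH. Could it be spent before the cells arrive? It's a fairly robust small molecule with no protein fold to lose, so brief warmth should do little, and cold, dark storage slows degradation. It caps actin barbed ends at nanomolar concentrations and disturbs cellular actin at a few hundred nanomolar. We'd need to lose roughly 90% to get something resembling vehicle. Some loss over a month is possible, but that much is unlikely.

Now we take the cell's place. We arrive in a little drug-free liquid beneath a much larger reservoir of gel. Agarose at 1% is almost all water, so the drug crosses 100 µm in roughly tens of seconds and readily enters our membrane. Well before three hours are up, our actin assembly is impaired. Cytochalasin is reversible, so could we recover when the beads arrive? A small addition dilutes it briefly, but the gel replenishes it within minutes, and we stay inhibited for essentially the whole two hours.

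Finally, a bead touches us. Our Fc receptors still bind its antibody, and the gel may press it into our surface, but on your premise we can't close a cup without actin assembly. We also crawl less and meet fewer beads, which pushes uptake the same way. Attached beads could be mistaken for swallowed ones and raise the apparent floor, so we'd count only those enclosed in optical sections or inaccessible to an outside stain.

We should see far fewer internalized beads per cell with cytochalasin D than with DMSO, and a smaller fraction of cells containing any, probably approaching background. Surface-bound beads should persist on rounder, less mobile cells, and the warm mixing and refrigeration are unlikely to erase the difference.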